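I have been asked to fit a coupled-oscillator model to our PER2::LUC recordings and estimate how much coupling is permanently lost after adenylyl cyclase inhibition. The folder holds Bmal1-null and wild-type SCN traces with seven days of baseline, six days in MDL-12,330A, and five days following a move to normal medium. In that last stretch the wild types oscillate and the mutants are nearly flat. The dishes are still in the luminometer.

Flat endings like these are what one medium change usually produces in Bmal1-null tissue after days of this inhibitor. The rhythm depends on coupling and tends to return only after another change, although wild types bounce straight back. If I fit now, the model may report destroyed coupling in networks that can still restart.

So I need more recording first. I will ask for every insert to go into a new dish with 1.2 mL of warm, drug-free medium and 0.1 mM luciferin, sealed and recorded at 36 °C for another week or longer. Wild types and any vehicle controls get that transfer too. A follow-up should include mutants moved into fresh drug, to test handling alone.

I will then detrend, look for recurring peaks and compare their spacing with each slice's own uneven baseline. Any estimate of lasting loss will come from that final stretch.

The evidence behind this is slim, so I will tally recovery after each change. I also cannot assume residual drug in the model, since the cause is unresolved.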